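A quick reader takes capped cysteine in a cell extract to equal the cysteine that was free. In fact, the capping reagent also strips cysteine from a reversible complex, so the result includes material that was bound.

Likewise, cytokines from T cells engineered against a viral protein seem to measure recognition of infected cells, although loose virus particles can provoke them too. Both readouts have an overlooked second source that enlarges the answer.

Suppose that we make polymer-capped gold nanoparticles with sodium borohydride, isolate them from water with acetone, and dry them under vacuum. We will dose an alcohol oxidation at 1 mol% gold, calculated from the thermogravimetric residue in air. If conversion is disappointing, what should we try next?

A residue is equally silent about its sources, and each extra one raises the apparent amount of target.

| Readout | Intended source | Extra source |
|---|---|---|
| Capped cysteine | Free pool | Bound pool |
| Cytokines | Infected cells | Free virus |
| Residue | Gold | Possibly salts |

A good catalyst might thus be rejected for being underdosed.

With silver made this way, acetone can precipitate sodium borate that persists through six washes and survives heating, so the residue gives only a maximum metal content. For gold, this is a suspicion to test. Digest weighed powder in aqua regia, since the nitric acid used for silver won't dissolve gold, and assay by plasma emission. If gold falls below the residue, check boron and sodium, and repeat the reaction with the dose recalculated from the assay.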